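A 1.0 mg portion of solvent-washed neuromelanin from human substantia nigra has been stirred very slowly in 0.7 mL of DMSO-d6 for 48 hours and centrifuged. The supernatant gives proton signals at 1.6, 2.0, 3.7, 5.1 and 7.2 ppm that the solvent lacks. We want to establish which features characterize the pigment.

Peak area counts dissolved protons. About 5% of the pigment dissolves, giving 50 µg, hence the need for water suppression and thousands of scans. A fully soluble impurity at just 1% would add 10 µg, invisible to any blank.

For extract n, write area ≈ P + Cfⁿ⁻¹, where P is the pigment's contribution, C the initial loose contribution, and f the fraction carried over. Only the second term decays. Therefore, extract the same pellet identically two or three more times and reject vanishing peaks, typically including 7.2 ppm. Since small free molecules move quickly, also measure diffusion and question anything faster than the 5.1 ppm signal.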